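Identical handling today does not cancel different handling yesterday.

Yeast given the metabolic inhibitor azide show slower movement of their internal particles. The slowing is much weaker if a sugar-free wash comes first, even at the same dose. Washed cells probably acidify less, for reasons unknown.

Some mice learn fear faster after watching others being conditioned. Observers housed alone beforehand freeze less than group-housed ones in the same later test, also for unknown reasons. The two cases share a pattern, in which preparation becomes part of the result.

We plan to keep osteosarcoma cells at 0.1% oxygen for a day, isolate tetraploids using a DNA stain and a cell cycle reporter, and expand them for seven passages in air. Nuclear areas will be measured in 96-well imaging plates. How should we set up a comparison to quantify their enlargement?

Any comparison cells drawn from that flask would share its stressful past, which later uniform culture may not remove.

| Case | Earlier event | Common test |
|---|---|---|
| Yeast | Wash | Azide dose |
| Mice | Isolation | Fear conditioning |
| Tumour cells | Hypoxia | Imaging after expansion |

The analogies give no direction. That comes from one Ewing sarcoma line, whose diploids, sorted after hypoxia, develop tetraploid-like nuclei over six to ten passages while unexposed diploids stay unchanged. In osteosarcoma this is only a suspicion, but such drift would make enlargement look too small.

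Do not rely on sorting to reset the cells. Collect diploids and tetraploids from both exposed and never-exposed cultures, and use the passage-matched, unexposed diploids as the reference. Measure all four after sorting, midway and at passage seven, confirming ploidy. If the drift occurs here, exposed diploids should enlarge while the reference holds steady. Check initial purity and repeat the sort, since stray tetraploids could grow out and mimic it.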